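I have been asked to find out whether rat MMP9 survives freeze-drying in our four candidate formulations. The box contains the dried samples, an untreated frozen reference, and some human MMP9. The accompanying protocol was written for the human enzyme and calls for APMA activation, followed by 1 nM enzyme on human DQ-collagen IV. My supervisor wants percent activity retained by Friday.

I first need to know whether undamaged rat enzyme cuts this substrate. Human MMP9 gives a usable signal under these conditions, yet mouse MMP9 reportedly stays at blank level while still cleaving gelatin and peptide. That is a lone report with no known mechanism, so I cannot predict the rat result. It does warn me that I could blame freeze-drying for a signal that was never there.

I will activate the frozen rat reference and the human enzyme, then test both on the collagen and on 25 µg/ml DQ-gelatin, with no-enzyme blanks. I have no established rat concentration, so I will run a dilution series on gelatin.

If the rat reference cuts only gelatin while the human enzyme cuts both, I will use gelatin for the formulations. If it cuts neither, I will examine its activation and quality first.

Once I have a working substrate and a proportional range, I will divide each blank-corrected slope by enzyme concentration and express it as a percentage of the rat reference value.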